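Anyone following crosslinking in silk and tissue-matrix gels would assume that subtracting the starting fluorescence removes the background. But the matrix's own glow drops once the reagents go in, possibly through oxidation, and crosslinking reads low.

A cytometrist can be misled in the opposite direction. The inhibitor trans-Ned 19 shines into the channel used for a green reporter, so treated cells that lack the reporter score as positive. In each case, a bystander's light is booked to the target.

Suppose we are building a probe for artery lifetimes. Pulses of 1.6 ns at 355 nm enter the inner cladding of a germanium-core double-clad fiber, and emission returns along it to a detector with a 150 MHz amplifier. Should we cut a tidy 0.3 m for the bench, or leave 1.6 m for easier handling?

Our excitation passes through something besides the specimen, and a detector can't tell whose light it receives. Here the bystander is the doped core, which emits in the tissue's bands. It happens to glow mainly at the launch end, giving an early burst that drags lifetimes down. Tissue emission follows one round trip later, at about 10 ns per meter.

Choose 1.6 m. The short fiber allows only 3 ns between the pulses, while the long one allows 16, so we can exclude this background by arrival time. Start a gate in the valley, retain the tissue's entire rise and five to seven lifetimes, and confirm that a saline blank is flat there.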